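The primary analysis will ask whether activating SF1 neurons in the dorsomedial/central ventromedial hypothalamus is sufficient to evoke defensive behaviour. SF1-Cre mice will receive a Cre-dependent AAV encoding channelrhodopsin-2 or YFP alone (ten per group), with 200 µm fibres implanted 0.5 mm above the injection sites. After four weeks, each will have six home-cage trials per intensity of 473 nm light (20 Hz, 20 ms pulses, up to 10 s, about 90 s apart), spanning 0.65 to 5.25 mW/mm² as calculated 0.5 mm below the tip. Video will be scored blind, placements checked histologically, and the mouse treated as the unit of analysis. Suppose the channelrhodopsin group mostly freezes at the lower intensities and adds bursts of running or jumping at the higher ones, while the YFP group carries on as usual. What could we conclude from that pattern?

Since running appears at your higher intensities, heating is worth sizing up. Allowing for spread and scattering, 5.25 mW/mm² at 0.5 mm implies roughly a few milliwatts at the tip. Your 40% duty cycle reduces that to an average of roughly 1–2 mW, probably warming tissue by a few tenths of a degree at most, with 90 seconds for cooling. That is unlikely to provoke jumping, and your YFP mice receive the same heat and visible light without responding.

Brighter light also recruits a larger volume of tissue, besides driving nearby cells more reliably. Cre dependence keeps that recruitment within SF1 neurons, so it does not threaten sufficiency, but it leaves open whether running reflects more cells, more spikes or a higher-threshold subset.

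With expression and placements confirmed, you can conclude that activating SF1 neurons in the dorsomedial/central ventromedial hypothalamus is sufficient to evoke defensive behaviour, with weaker stimulation favouring freezing and stronger stimulation adding flight-like running and jumping. Whether these neurons are necessary for responses to natural threats is a separate question.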